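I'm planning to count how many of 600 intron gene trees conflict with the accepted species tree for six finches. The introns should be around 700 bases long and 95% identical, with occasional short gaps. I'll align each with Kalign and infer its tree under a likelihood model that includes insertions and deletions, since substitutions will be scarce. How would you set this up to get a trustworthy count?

Gaps in an automatic alignment are estimates, and an indel model counts the misplaced ones as evidence too. With ClustalW and dnamlε on small simulated trees, alignment errors wipe out the gain in correct topologies even near 94% identity. The aligner might be packing unrelated bases into the same columns, or it might be placing gaps to suit its guide tree. Your Kalign alignments could suffer likewise, and wrongly inferred trees would distort your conflict count.

Start by simulating about 300 intron families on known six-finch trees, matching your lengths, divergence, gap sizes and likely branch proportions. Then remove every gap and realign with your exact Kalign settings. This step matters most, because the simulator's own alignments would hide the errors you need to measure.

Analyze each realignment twice, once with your indel model and once with gaps as missing, and score each tree against the one that generated it. Unless the indel model gets more topologies right by a margin beyond sampling error, count your finch conflicts with gaps as missing.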